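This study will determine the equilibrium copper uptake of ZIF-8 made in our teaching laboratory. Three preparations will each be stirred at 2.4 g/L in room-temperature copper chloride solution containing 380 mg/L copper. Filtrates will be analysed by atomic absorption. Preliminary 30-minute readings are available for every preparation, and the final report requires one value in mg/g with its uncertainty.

The primary outcome will be uptake on the late plateau. The preliminary readings cannot serve as lower bounds, because ZIF-8 may transform and return copper to solution even when present in excess. Under similar conditions, a reproducible half-hour uptake can fall by a fifth to a quarter. Because reports are inconsistent, we will test for this decline and apply no fixed correction.

Samples will be filtered immediately at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes and at 6 and 24 hours. Uptake will equal the fall in concentration multiplied by solution volume and divided by initial sorbent mass.

Release is defined as a concentration increase, following a minimum, that exceeds replicate scatter. We will average successive late points that agree within error and report the mean and standard deviation across preparations. Any peak will be labelled transient. If uptake declines, pseudo-second-order parameters will be omitted, since that model only rises.

Recovered solids will be weighed, examined by diffraction against fresh material, and digested to balance copper and zinc. If a new phase appears, we will attribute the plateau to it.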